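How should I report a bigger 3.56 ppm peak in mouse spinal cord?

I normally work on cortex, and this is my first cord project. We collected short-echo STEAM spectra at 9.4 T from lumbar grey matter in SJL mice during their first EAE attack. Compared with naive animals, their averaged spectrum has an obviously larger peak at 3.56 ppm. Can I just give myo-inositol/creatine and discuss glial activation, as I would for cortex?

That assignment is sensible in cortex, but in healthy mouse lumbar grey matter glycine can be nearly twice as abundant as myo-inositol, and its singlet lands on the same peak. Your increase is therefore more plausibly glycine, and glial activation would need its own evidence from staining.

Open your basis set and add glycine, simulated for your STEAM timings, if it is absent. Otherwise the software may pass its signal to myo-inositol. Set the upper fitting limit to 4.2 ppm to capture myo-inositol at 4.06 ppm, and name myo-inositol as the cause only if its other resonances climb too.

Apply a Cramér-Rao cutoff of around 15% and list the animals retained in each group. You may lose most of the myo-inositol estimates. If so, write "undetermined", since it could still have risen. Ratios also require creatine to be stable against water.

Support for this reading comes from one model at one stage, so check your strain by fitting with and without glycine and comparing what remains between 3.45 and 3.65 ppm.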